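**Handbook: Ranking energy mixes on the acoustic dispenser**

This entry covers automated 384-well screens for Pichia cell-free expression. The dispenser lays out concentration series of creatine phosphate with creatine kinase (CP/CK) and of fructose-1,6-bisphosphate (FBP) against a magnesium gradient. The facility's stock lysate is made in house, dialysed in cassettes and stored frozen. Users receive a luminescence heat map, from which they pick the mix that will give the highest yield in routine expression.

1. **Prepare undialysed lysate before booking the dispenser.** Clarify a new batch and dialyse only part. Dialysis probably removes small molecules needed for glycolysis, handicapping every FBP well while sparing the self-contained CP/CK system. Extra wells cannot reveal a handicap that they all share.

2. **Put both sources in both lysates on one plate.** Begin at 20 mM with 35% lysate, one reporter and no-template wells. FBP can lose after desalting yet yield roughly double what CP/CK does in crude lysate. That margin is not well established, and this plate checks it.

3. **Do not substitute cofactor additions for step 1.** NAD and phosphate apparently fail to restore FBP's advantage. Test supplements before including them in crude reactions, where NAD can reduce output.

4. **Optimise each source separately.** Vary FBP jointly with magnesium, buffer and nucleotides, because it interacts with them, and include potassium.

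5. **Confirm in independent batches.** Choose crude lysate with FBP if it ties or wins, since it needs less handling and no purchased kinase. Applications requiring desalted lysate should default to CP/CK.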